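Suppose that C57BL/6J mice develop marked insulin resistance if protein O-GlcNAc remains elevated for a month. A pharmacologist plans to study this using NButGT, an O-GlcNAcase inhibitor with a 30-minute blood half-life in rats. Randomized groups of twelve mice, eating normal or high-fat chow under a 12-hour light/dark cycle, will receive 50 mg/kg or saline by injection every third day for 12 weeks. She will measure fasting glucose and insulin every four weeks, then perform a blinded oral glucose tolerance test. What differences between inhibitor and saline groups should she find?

NButGT is a reversible, competitive inhibitor of O-GlcNAcase, the enzyme that removes O-GlcNAc from proteins. While enough drug is present, O-GlcNAc transferase keeps adding the sugar and the modification accumulates. Once the drug clears, removal resumes and levels return towards normal over hours. A sustained elevation therefore requires nearly continuous exposure.

This schedule does not provide it. With a 30-minute half-life, about a thousandth of the peak blood concentration remains after five hours, and mice generally clear small molecules at least as quickly as rats. Each injection should produce a pulse of O-GlcNAc that outlasts the drug but is largely gone within roughly a day. The next dose comes 72 hours after the last, so the mice will spend most of each interval near baseline. Even a half-life several times longer in tissue would not bridge that gap, and continuing for 12 weeks merely repeats the pulse about 28 times without accumulation. The month of sustained elevation needed for insulin resistance never occurs.

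She should therefore find no meaningful difference between inhibitor and saline groups in fasting glucose, fasting insulin or oral glucose tolerance, on either diet. High-fat feeding should raise glucose and insulin and impair tolerance to a similar extent in both treatment groups. Randomization and blinding will make this a reliable result for the regimen, but it would be a false negative if taken to mean that prolonged O-GlcNAc elevation does not cause insulin resistance.

To test that question, she should deliver the inhibitor continuously, in food or water or by osmotic minipump, and maintain dosing through the fasts. She should also confirm by western blot that O-GlcNAc in muscle, liver and fat stays elevated at the time of lowest drug exposure. Under those conditions, the insulin resistance should emerge after about a month.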